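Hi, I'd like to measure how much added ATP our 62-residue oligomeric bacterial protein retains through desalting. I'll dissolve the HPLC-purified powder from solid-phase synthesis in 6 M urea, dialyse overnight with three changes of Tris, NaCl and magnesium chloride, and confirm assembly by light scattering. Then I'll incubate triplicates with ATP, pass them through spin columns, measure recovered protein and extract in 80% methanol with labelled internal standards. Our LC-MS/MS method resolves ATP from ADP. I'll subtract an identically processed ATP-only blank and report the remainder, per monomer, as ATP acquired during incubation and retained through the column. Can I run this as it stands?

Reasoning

The claim is that ATP above the blank was acquired during incubation, so I first wonder whether the protein could bring any with it. Material purified from cells can carry nucleotide, which an ATP-only blank would miss. This protein, though, was chemically synthesised, purified by HPLC and refolded in nucleotide-free buffer. It has had no source of ATP, so a protein-only control would add little.

Free ATP leaking through the column would also count, but the identically processed blank measures that, and triplicates will show the scatter. Aggregates might trap nucleotide, but light scattering is particularly sensitive to them. Residual urea and trifluoroacetate should be low after three buffer changes. A chain of around 7 kDa could be partly lost in dialysis or desalting, yet normalising to recovered protein handles that loss.

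Could retained ATP escape detection? Hydrolysis would turn it into ADP, but contaminating cellular ATPases have no obvious route into synthetic material, and the method distinguishes the two nucleotides anyway. I expect 80% methanol to disrupt a small oligomer and release a noncovalent ligand, with the labelled standards correcting for ion suppression and losses after their addition. Weakly bound ATP could dissociate during the spin. That would undermine a claim about equilibrium occupancy, but the stated quantity is ATP retained through the column, so the wording already allows for it.

None of these possibilities gives me a good reason to change the design, and I'm fairly confident that it measures what is being claimed. Yes, run it as it stands and report the blank-subtracted ATP per recovered monomer.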